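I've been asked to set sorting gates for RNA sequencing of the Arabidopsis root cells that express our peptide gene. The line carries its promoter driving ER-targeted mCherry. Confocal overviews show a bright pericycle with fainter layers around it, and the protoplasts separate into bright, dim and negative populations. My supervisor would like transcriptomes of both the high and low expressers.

Before I label anything a low expresser, I need to look at intact roots. This construct can also make free mCherry that spreads through plasmodesmata, and the sorter would count the recipients as positive.

I'll take thin, high-magnification sections through the dim cells' nuclei, exposing for those cells. An ER network ringing a dark nucleus supports expression. Red throughout the nucleus and cytoplasm suggests imported protein, though weak expression remains possible. There is no established intensity cutoff, so if I see that, I'll build an ER-targeted YFP line for sorting.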